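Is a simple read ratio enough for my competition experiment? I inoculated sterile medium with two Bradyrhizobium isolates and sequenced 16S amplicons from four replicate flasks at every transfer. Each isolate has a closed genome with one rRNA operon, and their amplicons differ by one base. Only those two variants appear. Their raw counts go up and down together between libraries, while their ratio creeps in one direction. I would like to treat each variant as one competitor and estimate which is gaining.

Your read ratio is enough. Close variants with correlated counts need extra care when they come from a community whose members may carry several different 16S copies. In that setting, a creeping ratio could reflect turnover among strains that each contain both sequences, and you would search whole genomes before calling them separate organisms.

Your flasks contain two known isolates with one operon apiece. Neither can contribute both variants, so each read already identifies its owner, and further database searches would add nothing. The shared rises and falls in raw counts are expected when library sizes vary, and taking the ratio cancels that effect.

For each flask, calculate ln(reads of A / reads of B) at every transfer and fit a line against transfer number. The slope estimates A's advantage per transfer, with a positive value meaning that A is gaining. Average the four slopes and calculate the uncertainty from their spread, since the flasks are your independent replicates. Be cautious with late samples if the losing isolate is down to a handful of reads.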